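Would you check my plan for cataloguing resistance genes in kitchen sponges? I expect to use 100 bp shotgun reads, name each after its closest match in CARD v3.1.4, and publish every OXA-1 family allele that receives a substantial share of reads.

You could publish one gene under several names. In that release, OXA-33 and OXA-140, both cut-down copies of OXA-4, draw many of the reads that assemble into OXA-4 itself.

Align your hits to find their full-length counterparts, then assemble each sponge's reads to confirm the allele. The alignment alone is only a lead. Before trying a merge on that basis, check that simulated 100 bp OXA-4 reads yield those short labels while reads from each close relative do not. Publish alleles supported by whole genes or distinguishing reads, and call the rest OXA-1 family.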